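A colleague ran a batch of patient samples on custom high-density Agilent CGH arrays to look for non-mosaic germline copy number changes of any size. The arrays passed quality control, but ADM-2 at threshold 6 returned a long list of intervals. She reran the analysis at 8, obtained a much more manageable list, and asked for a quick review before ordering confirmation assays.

Return to threshold 6 and judge calls by their individual probes. ADM-2 rewards length, so 8 can preserve broad, shallow artifacts while sacrificing about half the real variants. Keep intervals of at least two probes with an absolute mean log2 ratio above 0.3. Then demand that a third of the probes, or two in a three-probe call, reach +0.5 for gains or −0.8 for losses, which artifacts rarely manage. Examine every profile by eye before ordering assays. These cutoffs are only lightly validated, so try them on small confirmed variants first.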